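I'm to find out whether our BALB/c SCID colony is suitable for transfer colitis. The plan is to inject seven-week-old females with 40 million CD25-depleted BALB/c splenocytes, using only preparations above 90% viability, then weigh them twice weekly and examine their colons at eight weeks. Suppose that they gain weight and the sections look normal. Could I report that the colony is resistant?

Dead donor cells would be the usual suspect, but the viability requirement covers that.

What bothers me is treating one generous dose of a mixture as the strongest possible challenge. If its members can grow into an opposing population, a bigger inoculum may give that opposition the numbers it needs, with no change in starting ratios.

This happens in C57BL/6 Rag2-deficient hosts. There, 20 million depleted splenocytes cause colitis, but 40 million can protect, because about 6 million conventional CD4 cells, B cells and residual CD25−Foxp3+ cells together restore regulation. My inoculum probably supplies all three. For BALB/c SCID mice this is only a suspicion, but I could be rejecting a perfectly susceptible colony.

Healthy mice at 40 million therefore wouldn't establish resistance. I'll count the subsets and add two groups: splenocytes adjusted to 3 million CD4+CD25− cells, and purified CD4+CD25− cells matching the number in the high dose. I'll measure blood Foxp3+ frequencies on days 14 and 28, and examine some colons from each group on day 28. If dose is responsible, both added groups should develop colitis while the original group stays well.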